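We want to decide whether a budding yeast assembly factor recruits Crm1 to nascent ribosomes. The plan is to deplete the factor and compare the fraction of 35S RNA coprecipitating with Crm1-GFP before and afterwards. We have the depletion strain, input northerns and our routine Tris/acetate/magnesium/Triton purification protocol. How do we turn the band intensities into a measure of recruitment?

Signal above background equals bound RNA multiplied by the fraction surviving purification. Ratios therefore report recruitment only when survival is comparable and well above zero. Your buffer, though fine for assembly factors, can push survival near zero for all Crm1-bound precursors.

Hence bind and wash in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40, with protease and RNase inhibitors. This retains 35S, 27S and 20S without added Ran. Evidence is limited, so first compare both buffers on undepleted extract.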